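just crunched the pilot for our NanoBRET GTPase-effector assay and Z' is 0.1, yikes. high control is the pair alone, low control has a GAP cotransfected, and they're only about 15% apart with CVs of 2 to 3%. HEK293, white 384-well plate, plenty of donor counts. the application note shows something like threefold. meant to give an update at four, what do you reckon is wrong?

Your problem is the small window, since those CVs are fine. My best bet is that the high control isn't very high: wild-type GTPase alone is often mostly GDP-bound, leaving a GAP little to remove. Check whether the application note's threefold used a GEF, an active mutant or a different negative control.

These are the causes I'd consider, likeliest first:

- The baseline activity is low. Cotransfect a GEF, titrated to about 80% of its maximal effect so the GAP can still compete. If you read the cells soon after trypsinizing, also try wells left to attach overnight, since detachment can switch some GTPases off.
- There is too much donor, so unbound NanoLuc fusion dilutes the ratio and may overwhelm the GAP. Try donor to acceptor DNA at 1:10 and 1:100, keeping total DNA constant.
- The GAP is underexpressed or inactive. Blot for it, titrate it upward, or use its catalytic domain.
- The tag geometry is poor. Try both ends of the effector, but keep the GTPase tagged at its N terminus to preserve prenylation.

Before four, check that you subtracted the ratio from wells without HaloTag ligand, because donor bleed-through compresses the fold change. Subtraction won't improve Z', but it could explain some of the gap with the note. Also confirm that you used roughly 460 nm donor and 610 nm long-pass acceptor filters.

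Next, run one plate with wild type alone, plus GEF, plus GAP and plus both, alongside active and inactive mutants and no-ligand wells. If wild type sits near the inactive mutant even in attached cells, you need the GEF. If it sits near the active mutant even with GAP, fix the GAP dose. If the mutants barely separate, work on DNA ratios and tags. For screening interaction blockers, the active mutant is a good fallback, though it won't report GAP activity.

For the update, I'd say: "Precision is good at 2 to 3% CV, but the controls are only 15% apart, probably because basal activation is low. Doubling that gap at the same noise would put Z' above 0.5, and the next plate tests how to get there."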